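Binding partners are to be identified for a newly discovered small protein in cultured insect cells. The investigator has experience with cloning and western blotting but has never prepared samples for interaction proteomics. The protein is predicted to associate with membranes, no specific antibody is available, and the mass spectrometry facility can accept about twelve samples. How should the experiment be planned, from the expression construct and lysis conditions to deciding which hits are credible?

I would use affinity purification of a tagged protein in mild detergent, with label-free MS on four biological replicates each of the bait, untagged cells and an unrelated, identically tagged protein from the same membrane.

- Make both N- and C-terminal FLAG or ALFA fusions with a flexible linker, avoiding predicted targeting signals. Express modestly, for example from a copper-inducible promoter in S2 cells. Choose the version that localizes properly and, if you have a rescue or activity assay, works as well as an otherwise identical untagged construct. Even a short tag at either end can disable a small protein that still gives a clear band.
- Pilot lysis by western blot, comparing 1% DDM and 1% digitonin in buffer with 150 mM NaCl and protease inhibitors. Use Tricine gels and 0.2 µm membranes to retain the bait.
- Start with roughly 100 million cells per sample. Bind cleared lysate to beads for 1 to 2 hours at 4 °C, then wash three or four times with dilute detergent.
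- Agree on detergent removal and digestion with the facility beforehand. Process samples together and guard against keratin.
- Call hits credible when they have at least two unique peptides, appear in three of four replicates and are enriched about fourfold over both controls at 5% FDR. Be wary of chaperones and ribosomal proteins.

Confirm the best few by reciprocal pulldown and colocalization. If the bait is recovered without partners, try crosslinking or TurboID, which suit weak or detergent-sensitive contacts.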